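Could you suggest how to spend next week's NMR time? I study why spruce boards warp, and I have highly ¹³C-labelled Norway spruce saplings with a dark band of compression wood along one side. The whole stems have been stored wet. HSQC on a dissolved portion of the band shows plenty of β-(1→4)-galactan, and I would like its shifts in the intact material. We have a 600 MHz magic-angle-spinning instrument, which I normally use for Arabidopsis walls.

Compression-wood galactan tends to be fairly rigid and disordered, however carefully you keep it wet. Its broad signals merge with cellulose, so the mobility selection that works in Arabidopsis will probably disappoint, and INADEQUATE may connect only a few carbons. Extra water is unlikely to change that.

This picture rests on severe compression wood from young plants of a single pine species, so test your spruce first. Compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. If sharp galactan peaks are favoured at 2 s, use direct-polarisation INADEQUATE. If the carbohydrate region stays broad, proceed as follows.

Pack a second rotor with wood from the opposite side of the stem. This is your galactan-poor reference, so reserve equal time for it.

On each rotor, acquire a 2D CP proton-driven spin diffusion spectrum with 30 ms mixing. That lets C4 report mainly on its own residue, while 400 ms would bring in adjacent polymers. Work at room temperature with 12 kHz spinning, a 1 ms ramped contact, 2 s recycling and roughly 7 ms of indirect acquisition. Give both datasets 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

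Next, pull out the C4 slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. For each, calculate compression slice − k × opposite slice. Set k initially to match cellulose C4 at 89 ppm, then move it up and down. Believe only peaks that stay put.

Check that each difference shows an entire galactose residue. The backbone should give broad signals near 105 ppm for C1, at 72–76 ppm for C2, C3 and C5, and near 62 ppm for C6. Run your HSQC on opposite wood too, to confirm the enrichment. Finally, avoid turning difference areas into galactan content, because the reference has some galactan and its other polymers differ.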